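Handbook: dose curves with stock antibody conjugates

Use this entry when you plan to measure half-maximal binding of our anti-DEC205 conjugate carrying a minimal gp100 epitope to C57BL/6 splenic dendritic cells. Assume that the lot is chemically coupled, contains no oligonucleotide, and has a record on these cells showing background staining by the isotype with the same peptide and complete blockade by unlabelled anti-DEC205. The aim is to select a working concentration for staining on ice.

1. Match the vial to its record. Cargo can contribute binding of its own, as coupled OVA257–264 and phosphorothioate CpG do on mouse dendritic cells. The signs are staining by the loaded isotype and incomplete receptor blockade. This lot shows neither on the intended cells.
2. Keep the conjugate as designed. The ovalbumin effect isn't an established rule for short epitopes, and a fusion or extended peptide would have nothing to correct here.
3. Dispense equal cell numbers, block Fc receptors and chill the plate. Equal numbers make wells comparable, and cold limits internalisation.
4. Add a threefold dilution series and a well without conjugate, so that the curve runs from background to plateau. Incubate and wash all wells alike.
5. Record median fluorescence on live CD8α+ dendritic cells, since this subset carries the most receptor.
6. Subtract background and fit a saturation curve. Read its midpoint as half-maximal DEC205 binding under these conditions, and adopt the lowest concentration that clearly resolves the positive cells.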